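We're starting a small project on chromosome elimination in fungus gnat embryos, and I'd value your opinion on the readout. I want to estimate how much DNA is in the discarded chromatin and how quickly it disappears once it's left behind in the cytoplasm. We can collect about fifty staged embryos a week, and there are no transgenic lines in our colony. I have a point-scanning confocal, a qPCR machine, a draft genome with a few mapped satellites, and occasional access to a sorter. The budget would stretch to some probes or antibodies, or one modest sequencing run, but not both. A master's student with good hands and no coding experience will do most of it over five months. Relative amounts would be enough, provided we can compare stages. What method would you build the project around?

I'd build it around quantitative confocal imaging of a DNA stain in fixed, staged embryos, and spend the money on satellite FISH probes. Imaging separates discarded chromatin from retained copies, which whole-embryo qPCR and sequencing cannot.

Take 30 to 60 minute collections at constant temperature, spanning the elimination divisions (roughly cycles five to nine in Bradysia) and several cycles afterward. Dechorionate, fix in 4% formaldehyde with heptane, and devitellinize. Treat thoroughly with RNase and stain with about 5 µg/ml propidium iodide, which avoids DAPI's AT bias.

Collect unsaturated stacks at 0.3 µm steps with fixed settings. In Fiji, divide each body's background-subtracted integrated intensity by that of mitotic figures at similar depth, remembering that this reference loses DNA at each elimination. Plot total discarded DNA per embryo against stage, aiming for ten to fifteen embryos at each of six stages, including those with none left. That gives an approximate half-life for stainable DNA without coding.

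Allow a month for fixation and staging, two for measurements, one for FISH to identify the chromosomes, and one for analysis. Use separate embryos for FISH, since denaturation distorts DNA staining.

If signal fades badly with depth, switch to Feulgen-stained squashes. Satellite qPCR becomes a useful cross-check if you find a repeat specific to germline-limited chromosomes.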